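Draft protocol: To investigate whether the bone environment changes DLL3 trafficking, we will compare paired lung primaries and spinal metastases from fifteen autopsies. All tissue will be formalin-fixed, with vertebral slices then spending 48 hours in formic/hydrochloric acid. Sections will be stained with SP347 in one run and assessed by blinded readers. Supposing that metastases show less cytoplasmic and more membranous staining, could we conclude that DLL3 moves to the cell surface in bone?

Comments: Only one side of this comparison receives a harsh preparative step. If processing removes signal from one place and introduces it in another, it can imitate movement of the target. Pairing and blinding cannot separate that from biology, because every pair carries the same imbalance.

Here anatomical site coincides exactly with acid exposure, and the expected error runs in the direction of the hypothesis. You could report a trafficking mechanism for a change made in the decalcifying jar.

The conclusion would not follow. Formic/hydrochloric acid for 24–48 hours weakens real granular cytoplasmic SP347 staining and can give DLL3-negative cells membranous staining. The evidence comes from a few cell lines, with no established mechanism or correction factor. Amend the design as follows:

1. Collect soft metastatic tumour and process it like the primaries, without decalcification.
2. Where bone must be softened, try formic acid/sodium formate at pH 2.2. First confirm that replicate negative, low and higher expressers keep their scores and patterns at your exposure time, against formalin-only material.
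3. Score the two compartments separately.
4. Hold membranous-only specimens given prolonged strong acid as indeterminate, and base the trafficking comparison on undecalcified or validated material.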